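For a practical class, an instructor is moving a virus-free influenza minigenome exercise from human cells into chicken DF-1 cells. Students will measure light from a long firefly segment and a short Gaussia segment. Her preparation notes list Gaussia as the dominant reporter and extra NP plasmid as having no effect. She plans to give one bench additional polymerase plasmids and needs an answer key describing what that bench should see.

**Question 1. Should the key promise brighter firefly?**

No. NP that suffices at baseline may become inadequate once polymerase increases. Extra polymerase alone can dim both reporters, particularly the long one, so low readings need not mean poor pipetting. Raising polymerase and NP in proportion is the better starting point for rescue.

**Question 2. Would a better normalised ratio show that firefly had recovered?**

It would not. With F for firefly and G for Gaussia, balance is R = (F together / G together) / (F alone / G alone). A drop in F alone can raise R without any gain in light. Inspect all four readings, and require raw firefly in the shared wells to exceed its baseline value.

**Question 3. Where should the key's numbers come from?**

They should come from her own replicated pilot, because these expectations rest on one human cell system. She should test baseline, extra NP, extra polymerase and both, at constant total DNA, with the reporters separate and combined. She should also check that firefly stays clear of background before trusting R.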